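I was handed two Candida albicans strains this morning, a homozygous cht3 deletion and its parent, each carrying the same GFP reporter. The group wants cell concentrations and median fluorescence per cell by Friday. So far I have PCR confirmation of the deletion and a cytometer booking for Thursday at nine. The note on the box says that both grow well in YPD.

I need each event to be one cell, and YPD broth won't give me that. Without Cht3, daughters stay attached there at either 30°C or 37°C. Four cells per event would quarter my count and roughly quadruple the apparent brightness. Sonication might leave the septa intact, and gating away most of the mutant could leave an odd minority.

Since the defect is conditional, I'll change how I grow them. On Tuesday at 18:00, both strains go onto Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) at 30°C. After 24 hours I'll restreak on fresh plates for another 14 hours at 30°C. On Thursday at 08:00 I'll scrape straight into PBS, wash and resuspend, with no liquid culture afterward.

Support for this is only qualitative, so I'll score cell bodies per particle over a few hundred particles each, using broth-grown mutant as my clumpy control. If the plate samples match, I'll gate on area versus width in forward and then side scatter, and compare singlet fractions. Otherwise I'll measure individual cells by microscopy.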